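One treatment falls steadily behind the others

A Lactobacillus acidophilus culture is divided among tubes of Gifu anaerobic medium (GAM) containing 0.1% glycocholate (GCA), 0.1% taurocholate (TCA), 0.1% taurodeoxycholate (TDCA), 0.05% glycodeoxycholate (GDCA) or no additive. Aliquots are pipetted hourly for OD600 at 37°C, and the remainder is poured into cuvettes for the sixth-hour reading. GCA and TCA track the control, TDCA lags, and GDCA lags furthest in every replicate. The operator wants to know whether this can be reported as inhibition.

Yes, the curves can be read in the ordinary way. GDCA readings become suspect when the salt is used at 0.1% in GAM, because those cultures can gradually solidify and stop yielding representative samples. This run used 0.05%, a level that permits a six-hour assay, and the cultures still poured at the end. The TDCA dose is also appropriate. Although it shares the deoxycholate core, TDCA can be followed at 0.1%, just as GCA and TCA can.

Complete the analysis as follows.

1. Subtract from each reading the OD600 of uninoculated medium containing the same additive. Use plain GAM as the blank for the control.
2. For every hour and replicate, divide the corrected treatment value by the corrected control value from that hour, then multiply by 100.
3. Plot the mean percentage against time and show the spread among replicates. Values near 100 indicate little effect, while a downward trend shows that the treated culture is losing ground to the control.
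4. Show the corrected OD600 curves as well. A percentage can fall while a culture is still growing, simply because the control grows faster.
5. Report each result with its concentration. Here, GCA and TCA had little effect at 0.1%, TDCA was inhibitory at 0.1%, and GDCA was more inhibitory even at 0.05%.
6. Describe the measurement as relative turbidity. If the report needs to say that cells were killed, support that statement with colony counts.
7. If a direct comparison at equal molar doses is wanted later, test all four salts at about 1 mM. The present conclusion does not depend on that extra run.

Keep all the time points. Nothing described here calls for a lower dose, a different medium or a repeat, and the lag can be reported as inhibition of this strain under the conditions tested.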